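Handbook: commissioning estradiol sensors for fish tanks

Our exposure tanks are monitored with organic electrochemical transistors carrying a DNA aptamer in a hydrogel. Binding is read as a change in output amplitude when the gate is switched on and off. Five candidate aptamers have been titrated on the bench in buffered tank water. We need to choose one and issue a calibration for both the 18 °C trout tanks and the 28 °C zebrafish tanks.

1. Cast three or more gels per candidate and nonspecific DNA controls, matching loading and buffer so that differences reflect the aptamer.
2. Hold the gels at 18, 21, 25, 28 and 35 °C in turn. This step matters most. Temperature apparently changes refolding on binding, so a bench ranking can discard a good aptamer or give it the wrong sign.
3. At each temperature, let the blank amplitude ΔV₀ stabilize, then add ascending estradiol concentrations for 15 minutes each. Estradiol's neutrality is no reason to give up, since refolding can change capacitance even in dilute gels.
4. Record R = ΔV − ΔV₀ with its sign, because absolute values conceal reversals.
5. Where R clearly exceeds controls, fit R = Rmax·c/(KD + c), using free concentration c, to obtain polarity and apparent KD.
6. Add temperatures around any null or reversal, and use calorimetry to learn whether binding survives there.
7. Choose an aptamer with a strong response of one sign across 18–28 °C, or thermostat the sensor away from its null.

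The evidence comes from only two cortisol aptamers, so your own series must establish whether these candidates reverse.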